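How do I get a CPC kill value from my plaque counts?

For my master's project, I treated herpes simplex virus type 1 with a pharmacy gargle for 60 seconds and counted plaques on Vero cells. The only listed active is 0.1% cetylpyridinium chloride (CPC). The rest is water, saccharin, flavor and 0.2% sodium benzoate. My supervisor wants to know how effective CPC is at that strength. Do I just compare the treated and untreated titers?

That comparison tells you how good the gargle is. To answer your supervisor, you need to make up some pure CPC and test it too.

An ingredient can be harmless to the virus and still hamper the antiseptic, and benzoate does this to CPC. The difference in surviving virus can reach roughly two orders of magnitude. Extra replicates of the gargle will never expose it.

Start with the label, where aromatic or hydrophobic anions are the things to flag beside a cationic surfactant. Millimolar concentration is 10,000 times the percent (w/v), divided by molecular weight. You have around 14 mM benzoate to 3 mM CPC, which is ample reason to investigate.

Then run these side by side, with equal contact time, pH and organic load:

- Use the gargle as sold.
- Use 0.1% CPC on its own. This is the tube that answers your question.
- Use 0.1% CPC plus 0.2% sodium benzoate, and do likewise for anything else you flagged.
- Ideally, use everything except CPC.

At 60 seconds, separate virus from antiseptic straight away, for instance by spinning through size-exclusion resin. Treat your controls the same way. Find out how much virus the cleanup loses and whether carryover damages the Vero cells, because both restrict how much killing you can see.

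For each tube, take log10(control titer / treated titer). A drop on adding benzoate that exceeds replicate variation means inhibition. Two sets of plaque-free wells settle nothing, so in that case cut the time or dilute and try again. Finally, see whether your homemade mixture behaves like the gargle. If it doesn't, suspect further interactions or a CPC level that differs from the label.

The evidence here is narrow, and herpes may show a different gap, so don't simply tack on two logs. Without the extra tubes, call yours a formulation result that likely understates CPC, and propose the direct test.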